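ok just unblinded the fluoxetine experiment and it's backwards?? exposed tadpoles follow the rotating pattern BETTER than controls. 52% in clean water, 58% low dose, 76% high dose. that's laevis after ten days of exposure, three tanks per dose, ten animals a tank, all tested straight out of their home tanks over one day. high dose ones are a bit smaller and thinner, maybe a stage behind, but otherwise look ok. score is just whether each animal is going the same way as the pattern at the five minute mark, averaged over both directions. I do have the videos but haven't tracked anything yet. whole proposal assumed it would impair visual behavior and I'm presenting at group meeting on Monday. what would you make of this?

I wouldn't read this as better vision yet. If they're all swimming, 52% is chance, so the puzzle is why your controls aren't following. My best bet is that fluoxetine changed their willingness to swim.

1. They may be hungrier. Fluoxetine can suppress feeding, which fits the thinner animals, while well-fed controls straight from their home tanks often just hover and score as failures. Compare gut fullness, then retest with half of each tank fed and half moved into food-free medium at the same dose for about 24 hours. If hunger explains it, fasting should lift the controls and narrow the gap.

2. They may be less startled by transfer. Fluoxetine can dampen stress responses, so look for early freezing or darting in controls, and add 15 minutes of acclimation.

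3. Tank, stage or testing order could contribute. Plot all nine tank means against test time, since your n is three per dose. Next time, interleave doses and include stage-matched controls.

Before Monday, have someone recode the videos, then hand-score with, against or stationary every 30 seconds. You don't need tracking. If controls move less but follow equally well when moving, the difference is activity. If they swim just as much but follow less accurately, a visuomotor effect remains possible, and I'd test a range of stripe contrasts once controls perform reliably.

At group meeting, show fraction moving and fraction following among movers, by tank. Present it as higher following at the high dose, with reduced growth and a weak control baseline, and propose the feeding and acclimation tests.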